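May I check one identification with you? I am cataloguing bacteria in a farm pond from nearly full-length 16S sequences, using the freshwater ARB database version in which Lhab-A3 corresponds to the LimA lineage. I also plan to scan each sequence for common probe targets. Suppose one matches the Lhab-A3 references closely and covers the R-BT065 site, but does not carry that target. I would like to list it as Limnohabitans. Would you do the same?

I would. The label that calls for more care in that version is Lhab-A2, which joins LimD, a Limnohabitans lineage, with GKS16, a lineage related to Polaromonas. A match to that tribe cannot settle the genus, so it is reported as Comamonadaceae with the tribe label unless its own placement supports more. There, probe sites help to corroborate a tree, since LimD has the R-BT065 and Rho-BAL47 targets and GKS16 has neither.

Your sequence matches Lhab-A3, and that label holds at genus level in the version you are using. The tribe is the LimA lineage, which belongs to Limnohabitans and lacks the R-BT065 target. The absence is therefore just what your match predicts. Treating that probe as a requirement for membership would wrongly discard the whole of LimA, and the missing target gives you no reason to realign anything.

Follow your normal routine. Take the nearest reference's label, record the database version and the probe result, and put the sequence in the pond catalogue as Limnohabitans, tribe Lhab-A3.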